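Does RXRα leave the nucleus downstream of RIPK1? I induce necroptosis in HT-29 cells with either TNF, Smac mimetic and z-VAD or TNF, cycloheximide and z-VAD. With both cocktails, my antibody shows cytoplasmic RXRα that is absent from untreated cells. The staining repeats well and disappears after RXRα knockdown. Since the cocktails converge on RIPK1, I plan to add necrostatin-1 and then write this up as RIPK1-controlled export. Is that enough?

No, because necrostatin-1 could prevent general leakage just by preventing death. Your cocktails may also give similar pictures for different reasons. TNF plus Smac mimetic can release RARγ while RARα stays nuclear, whereas TNF, cycloheximide and z-VAD can release both. That distinction rests largely on representative images from different cell types, so check your own system.

Stain a paralog such as RXRβ, provided it is nuclear at rest and unlikely to share the regulation. Otherwise, use an unrelated soluble nuclear protein of similar size. Avoid lamins and histones, which can remain in leaky nuclei. Image both proteins under both cocktails with matched labeling and timing, starting before rupture.

Calculate C/(C+N), where C and N are background-subtracted integrated cytoplasmic and nuclear intensities. Compare shifts with the scatter among untreated replicates, and confirm by fractionation.

Give each cocktail its own verdict. If both proteins move, release is not specific to RXRα. If only RXRα moves, it is selective relative to your comparator. In that case, test each ingredient alone, then use inhibitors and genetics before naming RIPK1.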